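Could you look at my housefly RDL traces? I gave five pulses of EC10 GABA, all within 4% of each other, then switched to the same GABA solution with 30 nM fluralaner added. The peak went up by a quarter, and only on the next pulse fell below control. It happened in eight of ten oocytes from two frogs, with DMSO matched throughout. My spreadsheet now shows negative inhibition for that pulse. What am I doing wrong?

Probably nothing. I can't see the traces here, but with a stable baseline, the same GABA solution, matched DMSO and eight of ten oocytes across two frogs, this looks like a real, transient enhancement before block. An allosteric antagonist can potentiate on first contact, as the related drug lotilaner does when it reaches Drosophila RDL together with low GABA. At EC10, a small increase in channel opening is very visible, while fluralaner inhibition builds slowly. That would fit your sequence, although the mechanism is unknown and the effect needs confirming for fluralaner on housefly RDL.

The spreadsheet is right too: 125% of control is -25% inhibition. Keep that value, plot peak and end-of-pulse current as percentages of the last control pulse against pulse number for all ten oocytes, and report the first pulse separately from the eventual block. Averaging pulses could hide both effects.

The one control I'd add is a switch to GABA plus DMSO through the drug channel, using clean tubing, since faster delivery can raise a peak. If that stays flat, carry on.

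For an IC50, use GABA near its EC50, preapply fluralaner for 3 to 5 minutes, and keep it present while pulsing until responses plateau. I wouldn't expect an overshoot after preincubation. Fit only those plateau values. If you want to pursue the enhancement, apply fluralaner alone to check for direct activation, then compare first pulses at EC10, EC50 and saturating GABA without preincubation. An increase in GABA sensitivity should fade towards saturation. Use a fresh oocyte for each, as fluralaner washes out poorly.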